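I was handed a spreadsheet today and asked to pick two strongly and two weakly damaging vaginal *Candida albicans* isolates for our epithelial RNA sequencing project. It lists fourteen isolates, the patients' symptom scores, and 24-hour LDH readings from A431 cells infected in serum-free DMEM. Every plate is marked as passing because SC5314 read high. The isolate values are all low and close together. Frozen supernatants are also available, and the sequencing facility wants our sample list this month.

Taking the top and bottom two would probably label random scatter as biology, and we would sequence a meaningless contrast. What bothers me is the DMEM. Most vaginal isolates filament badly in it without serum, and without hyphae I can't expect much damage. Those passes only tell me that SC5314 filaments easily.

Could I choose some other way? Symptoms don't reliably predict damage, and neither would counting hyphae. IL-8 in the frozen supernatants also depends on candidalysin, so it is unlikely to help.

I need fresh measurements in RPMI-1640. I'll starve confluent cells overnight in it, then use the serum-free, phenol red-free version for both the medium change and the inoculum, 100 µL each. One yeast per hundred cells, left for 24 hours at 37°C in 5% CO₂, should separate the isolates. After a gentle spin, I'll assay supernatants and compute 100 × (isolate − uninfected)/(SC5314 − uninfected) plate by plate, anticipating roughly 10–30%.

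My explanation is still unconfirmed, so I'll start small and look for hyphae, healthy uninfected cells and signals above background. Then I'll run all fourteen and choose four that stay high or low across independent experiments.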